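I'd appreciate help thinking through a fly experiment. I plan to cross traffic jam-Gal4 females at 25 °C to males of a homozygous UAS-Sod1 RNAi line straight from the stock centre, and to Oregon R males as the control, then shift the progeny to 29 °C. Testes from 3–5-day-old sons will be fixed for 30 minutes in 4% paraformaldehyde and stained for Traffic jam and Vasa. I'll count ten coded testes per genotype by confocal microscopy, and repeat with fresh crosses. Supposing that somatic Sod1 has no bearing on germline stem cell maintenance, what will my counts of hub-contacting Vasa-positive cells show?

I'll start with where the counted cells come from. Each son gets his X and the driver from his mother, and his Y and one set of autosomes from his father. Because the RNAi stock is homozygous, no balancer should come through, and every son inherits the hairpin, provided it is autosomal.

Could that paternal chromosome change stem cell number by itself? Strains do differ, and fresh crosses would reproduce any offset. But both groups share their maternal half, and the insertion is heterozygous, so recessive effects are largely masked. To mimic a convincing maintenance defect, I'd need a dominant effect removing two or three cells per hub. My rough expectation is a cell or less.

Next, the stem cells spend several days at 29 °C, where they can divide, detach and differentiate, or be replaced. Both groups experience the same heat, and by your assumption somatic Sod1 loss doesn't alter that balance. Fixation then holds them in place, and Vasa labels them along with their displaced daughters. Could I miscount here? The hub is recognisable as a tight cluster of small Vasa-negative cells, and full stacks capture stem cells above and below it. An occasional ambiguous contact should affect both coded groups similarly.

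So I expect overlapping counts, roughly seven to ten hub-contacting Vasa-positive cells per testis in both genotypes, with no substantial loss in the knockdown. If a small offset persisted, I'd check RNAi sons lacking the driver before attributing it to Sod1.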